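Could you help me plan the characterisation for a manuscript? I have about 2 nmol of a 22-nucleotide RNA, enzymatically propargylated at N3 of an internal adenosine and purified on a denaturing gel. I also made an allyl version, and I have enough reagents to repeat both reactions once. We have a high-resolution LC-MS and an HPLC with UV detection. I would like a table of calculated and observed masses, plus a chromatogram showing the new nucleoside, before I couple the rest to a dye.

Give your table separate rows for crude and purified RNA, because they should differ. Use your repeat reaction to record the propargyl product immediately, alongside unmodified strand, and calculate that row as +38.02 Da. Calculate the purified row as +28.03 Da. Over the gel workup, the modified base takes up water and opens to a +56.03 formamide, then loses formyl to give an aminoimidazole. Quoting either heavier value would make a sound preparation look wrong.

For allyl, the process does not run to completion, so leave room for +40.03, +58.04 and +30.05 Da.

For the figure, digest a portion and plot positive-ion traces at m/z 296.13, 324.13 and 306.12. The first should dominate for purified propargyl RNA. A 260 nm chromatogram may show nothing beyond diminished adenosine, as the new nucleoside seems a weak absorber and can overlap guanosine.

Your dye coupling should work, since the alkyne is preserved. Try a little with biotin azide and copper first, and look for a band shift. In the manuscript, call the pathway proposed, because the evidence for it is indirect.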